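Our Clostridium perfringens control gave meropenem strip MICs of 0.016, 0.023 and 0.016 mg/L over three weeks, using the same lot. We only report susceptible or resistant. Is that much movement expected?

Yes, that is entirely expected, and it is very good reproducibility. Gradient strips have intermediate marks between the usual doubling dilutions, so 0.016 and 0.023 mg/L are neighbouring marks, only half a dilution apart. Normal variation is about one doubling dilution either side of the usual value, and tiny differences in inoculum, agar or where the eye places the ellipse edge easily account for yours.

For assessment, round an intermediate reading up to the next doubling dilution. Your results become 0.016, 0.032 and 0.016 mg/L. Compare those with the current QC range for your exact strain and method, since that range, rather than the clinical breakpoint, decides whether the control passes. Provided they fall within it, record them and carry on, with no repeats or corrective action.

Movement of this size would only change a susceptible or resistant report for a patient isolate sitting right at the breakpoint. Keep logging the control's actual MIC even though you only report categories, because it will show drift well before reports are affected.

I would only look further if you saw one of these:

- A result falls outside the QC range, in which case check purity and repeat from a fresh subculture before releasing the affected results.
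- Readings climb steadily over several runs or stay at the top of the range. Meropenem is sensitive to moisture and heat, so try an unopened pack of strips first.
- There is a lasting step change after a new lot of strips or agar, which you can check by running old and new together.

To keep the results this steady, store opened strips with desiccant at the manufacturer's stated temperature, and let the container reach room temperature before opening it so that condensation doesn't form on them.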